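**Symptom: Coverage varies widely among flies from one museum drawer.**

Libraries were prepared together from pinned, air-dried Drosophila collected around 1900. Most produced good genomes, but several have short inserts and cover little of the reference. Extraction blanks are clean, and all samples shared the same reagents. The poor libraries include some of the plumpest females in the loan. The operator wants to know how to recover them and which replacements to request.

**Likely cause:** The damage may date from the first days on the pin, when larger bodies possibly stayed moist and decayed longer. In flies this small, preservation seems to outweigh tissue mass, so requesting more big females invites the same problem.

**Confirm:** Support for this pattern is limited, and not every lab sees it. Establish sex from X depth relative to the autosomes (about 1 for females and 0.5 for males), then compare the sexes' autosomal coverage within each collection.

**Recover:** Add reads to genomes below 10× depth or 80% breadth only where duplication shows that unique molecules remain. If a genome still misses either threshold, take its most frequent base at each site as a single allele.

**Prevent:** Request males unless you need two X copies per fly. Their 1 mg bodies can yield good genomes after 100 to 200 years. Allow for weak libraries from a third to a half of females and about a tenth of males, direct spare sequencing mainly to females, and revise after a shallow run.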